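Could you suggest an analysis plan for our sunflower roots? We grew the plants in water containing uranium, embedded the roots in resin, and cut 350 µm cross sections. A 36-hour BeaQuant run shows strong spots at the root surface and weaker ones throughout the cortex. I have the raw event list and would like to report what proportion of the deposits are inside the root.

First establish which spots count steadily. In sections thicker than about 100 µm, surface air pockets can create weak false hotspots, and poorly infiltrated cortex could hold many. Spectra or repositioning will not reliably expose them.

Cut each spot's full 36-hour record into about 25 equal periods and graph the counts. Uranium stays flat within noise, pockets build for hours before plateauing, and dust or electronic discharges tail off. Calculate your proportion from the steady spots alone, and list probable artifacts and those with too few counts to judge separately.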